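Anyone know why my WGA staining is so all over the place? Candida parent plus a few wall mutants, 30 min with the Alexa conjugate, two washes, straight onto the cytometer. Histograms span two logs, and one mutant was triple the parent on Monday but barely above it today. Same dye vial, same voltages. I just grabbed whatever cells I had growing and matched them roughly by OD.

My best bet is that your cultures were at different growth stages. WGA binds exposed chitin, mostly at bud scars and septa in intact cells, and exposure changes with growth phase and medium. Matching OD on the day doesn't match that history. Start overnights from fresh colonies, dilute to OD 0.1 in one batch of YPD, and grow at 30°C to OD 0.6 to 0.8, allowing slow mutants longer. Avoid 37°C and serum, which encourage hyphae.

Clumping is next, and could explain much of the two-log spread. Wall mutants often separate poorly, and a cluster registers as one very bright event. Sonicate briefly at low power, gate singlets on pulse area versus height or width, and compare medians at similar forward scatter. WGA itself can agglutinate cells, so check them after staining too.

The remaining suspects are dead cells, which can stain very brightly, and a varying ratio of dye to cells, since OD is a poor guide to number in these mutants. Include a viability dye in a separate channel and count the cells. Try 2 million in 100 µl with 25 µg/ml WGA for 30 minutes in the dark, titrating once on your brightest strain. Spin the dye stock first to remove aggregates.

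To tell these apart quickly, plot WGA against forward scatter and pulse width in your existing files. If the bright tail is all large events and the mutant's difference shrinks on gating, clumps are responsible. Then stain log-phase and overnight cultures of the parent and that mutant side by side, and put a drop of each under the microscope. Expect some spread even in good samples, because old mothers carry more scars than daughters.

Run unstained controls and the parent every time, and report ratios to the parent from three independent days. If a mutant won't disperse, measure it by microscopy, adding calcofluor white if you want total chitin. If it's a C. albicans cht3 null, which clusters in YPD broth, you can also try harvesting it and the parent straight from nutrient-poor Winge agar at 30°C, where it can separate normally. Check that it has, and treat this as a separate condition, since staining differences in broth may not carry over.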